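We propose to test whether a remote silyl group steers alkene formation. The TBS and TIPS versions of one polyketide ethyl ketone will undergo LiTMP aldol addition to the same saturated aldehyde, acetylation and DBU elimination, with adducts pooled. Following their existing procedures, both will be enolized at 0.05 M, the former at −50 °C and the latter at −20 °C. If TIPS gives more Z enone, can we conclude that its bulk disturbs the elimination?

That inference assigns a difference to the final step when the two samples will have had different histories. Identical treatment at the end does not cancel an earlier difference if that difference is carried along in the makeup of the intermediates.

Here the protecting group changes together with the enolization temperature. The warmer enolate probably yields another blend of aldol diastereomers, which then eliminate with different selectivities. This would push the TIPS series toward Z, exactly as your hypothesis predicts, so you could announce a steric effect where none exists.

In this chemistry, enolizing above −30 °C can by itself turn excellent E selectivity into about 3:1 E/Z, and DBU cannot be trusted to level the two series. Treat both ketones with 2 equivalents of LiTMP for 30 minutes at −78 °C, hold them at an internal −50 °C for 20 minutes, and recool before adding aldehyde. Record the aldol ratios as well as the crude enone ratios, since the silyl group could act at either stage. Credit it only with a difference that survives matched enolization.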